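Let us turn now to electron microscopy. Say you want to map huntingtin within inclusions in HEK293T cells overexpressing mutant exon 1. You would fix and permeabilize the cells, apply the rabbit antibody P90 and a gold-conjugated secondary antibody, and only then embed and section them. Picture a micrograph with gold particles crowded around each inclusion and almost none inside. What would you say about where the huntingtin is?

The usual answer puts huntingtin wherever the gold is, but that assumes one antibody reports everything present. By immunofluorescence in formaldehyde-fixed HEK293T cells overexpressing this protein, P90 rings inclusions that mouse PHP9 fills. Whether gold labeling behaves likewise needs testing, and if it does, you would mistake a full core for one lacking huntingtin. So co-label a sample with both antibodies, using two gold sizes. Interior PHP9 above untransfected-cell background rules out an empty or wholly sealed core. If PHP9 is sparse or also peripheral, withhold judgment and try another clone.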